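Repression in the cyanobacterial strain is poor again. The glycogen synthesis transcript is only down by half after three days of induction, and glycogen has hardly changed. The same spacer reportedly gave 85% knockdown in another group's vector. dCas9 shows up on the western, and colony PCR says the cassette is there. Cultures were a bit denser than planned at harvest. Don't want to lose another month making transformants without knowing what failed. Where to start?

Start by repeating the induction with your existing strain at lower density. Dense cultures divide slowly, so existing enzyme and glycogen linger. Begin near OD730 0.1, dilute to stay below about 0.6, and run a dense culture alongside, with uninduced and no-guide controls. If you use aTc, replenish it daily, because light degrades it. Sample RNA on days one, two and three, at the same time of day.

If knockdown stays near half, suspect the guide cassette, since the western says nothing about guide supply. Compare your promoter, scaffold and transcription start with the other group's, and check guide RNA by RT-qPCR. Weak expression or extra 5′ bases would justify rebuilding with their design.

Meanwhile, sequence both cassettes from the culture and test for the wild-type insertion locus, because a positive colony PCR misses mutations and incomplete segregation. Restreak on stronger selection if it is mixed. Also check that your qPCR amplicon lies downstream of the guide site and that no-RT controls are clean, as either problem can hide good repression.

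Unchanged glycogen is unsurprising at 50% knockdown, and even 85% may give a modest effect. A day or two of nitrogen starvation after induction makes a more sensitive test. Request their plasmid now, so any new transformation starts from something known to work.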